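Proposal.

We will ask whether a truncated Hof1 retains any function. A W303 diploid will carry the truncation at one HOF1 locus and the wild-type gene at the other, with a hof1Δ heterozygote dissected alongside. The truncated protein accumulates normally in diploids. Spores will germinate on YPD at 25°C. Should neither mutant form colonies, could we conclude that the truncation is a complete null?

Review. Protein instability is the customary objection, but this fragment accumulates normally. My difficulty is that two mutants are to be ranked in a single environment presumed to be mild. A sick strain's temperature limit can move with the medium, and where conditions kill both strains, different degrees of damage look identical.

Here the reference deletion will certainly give no useful scale: W303 hof1Δ spores die on YPD at 25°C, for unexplained reasons. A partly active truncation might die there too, and be mislabelled a null.

Please dissect both diploids onto nonselective synthetic complete plates with 2% glucose, including adenine, uracil, leucine, histidine and tryptophan. Most deletion spores grow on these at 25°C, despite dying on the richer medium. After roughly four to seven days, compare each mutant's recovery and colony size with those of its wild-type sisters, and keep all segregants on synthetic medium. Better growth than the deletion would indicate residual function, while equal growth would be consistent with a null.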